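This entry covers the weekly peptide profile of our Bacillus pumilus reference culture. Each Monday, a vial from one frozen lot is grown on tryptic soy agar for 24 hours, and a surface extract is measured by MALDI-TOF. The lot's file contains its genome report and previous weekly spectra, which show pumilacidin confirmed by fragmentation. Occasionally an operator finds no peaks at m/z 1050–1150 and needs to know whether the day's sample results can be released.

1. Hold the results and treat the run as failed. Absence can be normal in reference strains chosen only by name or gene cluster, but this lot demonstrably makes pumilacidin under these conditions, in this fraction.

2. Measure a calibrant with fresh matrix, because this separates measurement faults from sample faults.

3. Re-extract with fresh 50% acetonitrile containing 0.1% trifluoroacetic acid, and grow another vial if necessary, to correct preparation or culture errors.

4. Rerun the samples once the ladder returns, because their earlier negatives are unreliable.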